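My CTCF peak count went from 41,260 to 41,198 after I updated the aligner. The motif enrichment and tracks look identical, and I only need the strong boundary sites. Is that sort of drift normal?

Yes, that is normal, and you can carry on with the new peak set. A net change of 62 peaks is about 0.15%, far less than you would expect between biological replicates. Aligner versions can differ slightly in how they place ambiguous reads and assign mapping quality, which nudges borderline peaks across the significance threshold. Strong CTCF sites sit well above that threshold, and your unchanged motifs and tracks are what you would expect from a harmless update.

If you want a check for your records, this takes a few minutes:

1. Take the strong boundary sites from the old run, or the top 10,000 peaks by signal if you haven't defined them yet.
2. Compare them with the complete new peak file using bedtools intersect with the -v option, which lists any that have disappeared. Using the complete file stops small changes in rank from looking like losses.
3. Expect few or no missing sites. Any exceptions will probably lie in repeats or segmental duplications, where mapping quality matters most, so look at one in the browser only if it is a boundary you plan to study.

I would investigate further only if hundreds of strong sites had gone, in which case compare the aligner defaults and the number of reads passing your mapping quality filter.

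Use one aligner version for every sample you intend to compare, and record it with the command and genome build. If the rest of the project was processed with the old version, staying with that is equally sound. When you define boundaries, keep the motif orientation alongside each summit, since CTCF loops mostly form between convergent sites.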